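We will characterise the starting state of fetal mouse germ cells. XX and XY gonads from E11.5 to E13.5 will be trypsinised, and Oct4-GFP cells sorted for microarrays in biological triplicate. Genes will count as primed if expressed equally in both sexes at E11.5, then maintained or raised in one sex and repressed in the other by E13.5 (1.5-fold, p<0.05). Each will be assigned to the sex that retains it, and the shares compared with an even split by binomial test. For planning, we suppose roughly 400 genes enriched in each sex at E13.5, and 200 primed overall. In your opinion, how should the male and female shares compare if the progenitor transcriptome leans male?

I first wonder whether an even split is a fair reference. If one sex had twice as many enriched genes, it could supply two thirds of the primed genes through list size alone. Here both lists contain roughly 400, so that effect cancels. Even 420 against 380 would move the expectation only to 52.5%.

I also ask whether sorting samples the sexes differently. XX germ cells begin entering meiosis and reducing Oct4 around E13.5, so a tight gate could favour less advanced cells. However, GFP persists and the decline is only beginning, so an inclusive gate should lose few. The shutdown of progenitor genes in XX cells is itself part of the biology being measured.

Finally, I check the direction. A progenitor leaning male already expresses genes that XY cells will keep and XX cells will repress, and the rule labels those male-primed.

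I would therefore expect the male share to exceed the female share. With 200 primed genes, about 115 male to 85 female reaches two-sided significance at 0.05, while 140 to 60 would be a clear bias. That would show resemblance to the male programme, without implying commitment to it.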